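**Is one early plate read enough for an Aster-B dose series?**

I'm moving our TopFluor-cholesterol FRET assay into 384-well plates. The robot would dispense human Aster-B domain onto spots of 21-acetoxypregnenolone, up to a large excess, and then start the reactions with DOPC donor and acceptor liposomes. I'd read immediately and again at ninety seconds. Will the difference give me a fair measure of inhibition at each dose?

**Best answer**

Swap your two dispensing steps and use kinetic mode. Aster-B that sits with excess 21-acetoxypregnenolone starts out stalled and then accelerates. Higher doses stall longer, so your short window could make those wells look dead when the enduring inhibition is only partial. Two readings cannot reveal that bend.

Dispense liposomes onto the compound, mix, wait two minutes, take a baseline and inject protein last. That gets rid of almost all the stall. Run only as many wells at once as you can revisit every ten seconds, including vehicle and no-protein wells at the same solvent level. Keep reading for at least ten minutes, and beyond that for wells still flat or picking up speed.

Divide by baseline and plot everything before fitting. For promptly falling curves, subtract the no-protein slope from the initial slope to get v, then use 1 − v(compound)/v(vehicle). For stragglers, export the steepest slope and the time from injection to its tangent's baseline crossing.

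Reprogram the robot for compound, then liposomes, then protein.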